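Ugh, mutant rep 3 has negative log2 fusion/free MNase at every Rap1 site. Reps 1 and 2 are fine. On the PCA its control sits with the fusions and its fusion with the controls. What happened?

The fusion and free MNase samples for mutant rep 3 were almost certainly swapped. A failed digestion or lost binding would push the ratios toward zero or make them noisy, whereas a swap explains both the inverted signal and the traded PCA positions.

Check the sample sheet, index assignments, file names and the order of inputs to your ratio command first. Then view the two unratioed tracks beside reps 1 and 2 at a few ribosomal protein gene promoters. The supposed control should have sharp cleavage around the Rap1 motifs, while the supposed fusion should show general cutting at open promoters.

For independent proof, use the reads to genotype the samples. Align both FASTQs to a small reference containing the junction between RAP1 and the tag, plus the junction unique to your free MNase construct. Each should appear only in its own strain, although coverage may be thin. If there are too few reads, run junction PCRs on leftover DNA from before size selection. Check the mutant allele too, in case the mix-up involved more than these two tubes.

If that confirms the swap, correct the labels, record the evidence, and rerun normalization and peak calling. Rep 3 should then show positive enrichment similar to the other two, and you can keep it without resequencing. If the paperwork was all correct, the exchange probably happened at the bench, so PCR the source plates and stocks before growing anything else from them.

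If you can't establish identity, I wouldn't relabel on the PCA alone. Carry on with reps 1 and 2, and repeat the pair from verified colonies, with a wild-type pair alongside so that you can account for the new batch.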